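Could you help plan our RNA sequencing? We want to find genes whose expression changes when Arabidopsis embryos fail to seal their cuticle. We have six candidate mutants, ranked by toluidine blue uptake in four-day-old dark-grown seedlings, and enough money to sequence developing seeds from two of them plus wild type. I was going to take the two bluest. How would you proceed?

Choose the lines by embryo staining before spending anything on libraries. Your bluest seedlings could come from well-sealed embryos, leaving you sequencing seeds that lack the defect you care about.

First, tag newly opened flowers and stain wild-type embryos across several ages. You want the point when they fill the seed, have yet to dry, and mostly repel dye. Sealing only gets under way around mid torpedo, so younger material would obscure differences or favour slow developers.

Next, collect all six mutants and wild type together, verifying stage by eye. Include an established embryonic barrier mutant if available. Lift out the embryos, drop any damaged ones from the sample, and stain the rest in baskets for one minute using 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Wash in five large changes of tap water and photograph with undyed controls.

Finally, assess how often and how widely each line stains, treating this as a visual classification. Sequence two with clear embryonic leakage. Save any that leak only as seedlings for questions about the barrier after germination.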